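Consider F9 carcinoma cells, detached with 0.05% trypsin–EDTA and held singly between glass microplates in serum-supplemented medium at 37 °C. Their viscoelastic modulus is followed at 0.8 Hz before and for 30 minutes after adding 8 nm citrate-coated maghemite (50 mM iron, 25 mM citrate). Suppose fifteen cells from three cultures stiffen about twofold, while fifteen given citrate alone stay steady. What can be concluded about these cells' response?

The citrate group shares detachment, confinement, oscillation and elapsed time with the treated cells, so its steady modulus argues against these as causes. One possible mismatch is that particles bind citrate, leaving less free to chelate calcium and magnesium than in a 25 mM control. At roughly one or two molecules per square nanometre, however, 8 nm particles at 50 mM iron bind only about 1 to 2 mM. Both groups retain a large excess over the medium's divalent cations and carry similar osmotic loads, so these effects should largely cancel.

The particles could also affect the instrument in ways that citrate does not. Their volume fraction is only about 0.1%, far too little to double the reading through drag. The suspension is strongly coloured, which could matter if plate deflection were read from unnormalised light intensity. That would require a large change in detector gain, appearing as soon as the particles mixed, whereas image-based or normalised position detection is largely insensitive to dimming.

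Detached cells may take up different amounts from attached cultures, since their exposed area and surface proteins differ. This could alter the size of the response during ordinary labelling, but cannot account for a difference between two equally detached groups.

The supported conclusion is that exposure to these nanoparticles roughly doubles the 0.8 Hz modulus of detached F9 cells within 30 minutes, and that citrate alone does not explain it. This applies to the high dose and citrate-rich medium tested. The measurement does not establish whether surface binding, internalisation or cytoskeletal remodelling is responsible, or whether the stiffening persists after washing.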